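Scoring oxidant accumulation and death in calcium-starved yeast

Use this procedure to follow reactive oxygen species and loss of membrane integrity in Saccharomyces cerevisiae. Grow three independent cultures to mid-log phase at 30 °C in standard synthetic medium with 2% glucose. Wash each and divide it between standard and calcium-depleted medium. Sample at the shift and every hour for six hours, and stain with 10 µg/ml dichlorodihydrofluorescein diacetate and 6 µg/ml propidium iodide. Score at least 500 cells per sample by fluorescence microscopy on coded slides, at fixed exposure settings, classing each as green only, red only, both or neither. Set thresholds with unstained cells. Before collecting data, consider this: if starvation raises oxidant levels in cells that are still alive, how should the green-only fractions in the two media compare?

Dichlorodihydrofluorescein diacetate enters cells, where esterases remove its acetate groups and oxidation converts it to a green fluorescent product. Propidium iodide enters only when the plasma membrane is damaged. A green-only cell is therefore one that has oxidised the probe while keeping its membrane intact, which is the working definition of alive here.

Green brightness also depends on dye uptake and retention, so consider whether these could overturn the comparison. To hide a real rise in oxidants, starved cells would have to load much less probe or lose much more of it while still excluding propidium iodide. Nothing here points to that. Both samples come from the same washed culture and are stained and imaged alike, and cells with badly leaking membranes turn red and leave the green-only class. Dye handling would deserve more weight in converting brightness into an oxidant concentration, but only the direction of change is being predicted.

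At the shift, the two media should give similar, low green-only fractions. As oxidants accumulate, more starved cells will cross the green threshold, while the standard cultures should stay near baseline. If starved cells later lose membrane integrity, they will move into the double-positive or red-only classes, so the green-only fraction may level off or fall late in the series.

While the starved cells remain intact, the green-only fraction should be higher in calcium-depleted medium than in standard medium.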